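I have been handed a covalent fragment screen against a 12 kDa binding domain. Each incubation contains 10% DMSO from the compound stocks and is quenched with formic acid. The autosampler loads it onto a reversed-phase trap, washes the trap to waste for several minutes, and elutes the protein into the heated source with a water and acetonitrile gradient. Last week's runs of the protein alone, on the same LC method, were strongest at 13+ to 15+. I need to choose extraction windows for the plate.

The DMSO makes me pause. When roughly 5–15% is sprayed along with a small protein in a heated source, charge can fall even after acid has unfolded the protein, by about two or three charges near 15%. Labs disagree about how general this is, but it can leave windows from a DMSO-free run sitting on the edge of the envelope.

That requires DMSO to be in the droplets with the protein, though. Here the protein stays on the trap while the barely retained DMSO goes to waste. The protein then reaches the source in the same gradient solvent as last week, so I have no shift to allow for.

I will keep 13+ to 15+. For each state I will calculate m/z = M/z + 1.007, using the average mass of the free protein and then that of each expected adduct, and sum the three signals for each species. My usual vehicle control at the start of the plate will let me check that the tallest peak is still among them.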